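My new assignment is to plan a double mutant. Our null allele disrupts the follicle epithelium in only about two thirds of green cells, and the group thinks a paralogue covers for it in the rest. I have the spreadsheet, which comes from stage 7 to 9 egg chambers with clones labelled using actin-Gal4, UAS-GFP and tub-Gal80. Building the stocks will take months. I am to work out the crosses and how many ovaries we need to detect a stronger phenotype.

The whole project depends on that unaffected third being mutant. From stage 6, cells retaining Gal80 can turn green, probably through excess Gal4. If a third of our green cells did so, complete penetrance would give exactly this spreadsheet. Evidence for the leak is slim, so I will look for green cells in identically treated, stage-matched flies lacking FLP.

Before any sample size calculation, I need a sound baseline. I will score chambers younger than stage 6, then repeat stages 7 to 9 with clones marked by loss of ubiquitin-driven nuclear RFP. That repeat is decisive, since the requirement could change with age.

Injury can also remove markers and staining from cells that look fine. I will separate with needles, pipette only fixed tissue through 1000 µl tips, and look for twin spots beyond polar and stalk cells. Patches with condensed DNA and diffuse nuclear signal go out, and ovaries unable to form clones will show what handling alone produces.

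If the unaffected cells vanish, there is no incomplete penetrance for the paralogue to explain. If they persist, I will design the crosses around the new baseline.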